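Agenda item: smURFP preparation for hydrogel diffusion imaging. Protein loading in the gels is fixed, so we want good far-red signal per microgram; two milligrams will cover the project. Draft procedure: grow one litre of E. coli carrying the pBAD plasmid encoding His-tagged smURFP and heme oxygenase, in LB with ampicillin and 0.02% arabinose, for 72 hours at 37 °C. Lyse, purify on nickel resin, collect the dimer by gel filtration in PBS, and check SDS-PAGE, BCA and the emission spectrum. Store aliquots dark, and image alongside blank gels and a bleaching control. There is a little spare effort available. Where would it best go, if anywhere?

With loading fixed, signal depends on how much of the protein actually fluoresces. smURFP does not make its own chromophore. It must bind biliverdin, which heme oxygenase produces here from the cell's limited heme supply.

Will that supply keep up? Modest induction and 72 hours of growth help, but a well-expressed protein can still outrun heme synthesis, and the oxygenase needs oxygen that a dense litre of culture may lack. There is a real risk that much of the smURFP will be empty even if the pellet looks strongly coloured.

Would the planned checks reveal this? Empty protein binds nickel, can dimerise, runs at essentially the same position on SDS-PAGE and counts fully in the BCA assay. The emission spectrum would have the right shape because only the loaded molecules contribute. The preparation could therefore pass everything while giving poor signal per microgram. Blank gels and the bleaching control address background and fading, but cannot expose missing chromophore.

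More yield is unlikely to be worth chasing, since two milligrams is a modest demand on a litre. Further purification also offers little, because nickel resin followed by gel filtration should remove most contaminants and the aggregates that would distort diffusion.

How best to fill the empty sites? Feeding a heme precursor might help, but it still relies on cellular conversion and can build up fluorescent porphyrins. Adding biliverdin directly is simpler, as smURFP attaches it without an enzyme. Doing so before gel filtration means the existing column removes free pigment. Brightness need not rise in proportion to occupancy, so fluorescence should set the dose.

Put the spare effort into biliverdin loading. Incubate small, equal portions of nickel eluate overnight in the dark with zero to a few molar equivalents, then dilute and compare their fluorescence. If it rises, treat the batch with the lowest dose giving the best signal before gel filtration. If it does not, carry on with the untreated batch.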